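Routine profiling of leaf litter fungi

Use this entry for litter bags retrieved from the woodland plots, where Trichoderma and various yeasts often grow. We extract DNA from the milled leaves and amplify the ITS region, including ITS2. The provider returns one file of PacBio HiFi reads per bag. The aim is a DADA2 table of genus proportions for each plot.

1. Confirm the read type. In paired Illumina data, mid-read quality collapse can erase particular taxa unless reads are window-trimmed before filtering. HiFi reads are consensuses of repeated passes over a whole molecule, so they have neither those failing tails nor mates to merge.
2. Remove primers, orient the reads and filter by expected errors as usual. Skip window trimming, which would only shorten complete amplicons.
3. Denoise with the PacBio error model, which suits these reads, then remove chimeras and assign taxonomy.
4. Review retention to catch failed libraries, and report the proportions.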